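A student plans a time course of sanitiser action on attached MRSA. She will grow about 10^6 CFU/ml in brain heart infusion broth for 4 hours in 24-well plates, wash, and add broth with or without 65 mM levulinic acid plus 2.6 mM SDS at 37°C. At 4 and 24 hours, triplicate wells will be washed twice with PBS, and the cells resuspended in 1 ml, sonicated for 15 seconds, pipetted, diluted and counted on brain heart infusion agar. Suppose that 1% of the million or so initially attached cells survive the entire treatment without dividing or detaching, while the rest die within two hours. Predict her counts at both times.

One per cent of roughly 10^6 attached cells is 10^4 survivors per well. The susceptible cells are dead by two hours, before the first sample, and the survivors neither divide nor detach. The same living population is therefore present at 4 and 24 hours, and the question is how faithfully plating recovers it.

Living cells could fail to form colonies if sanitiser were carried onto the agar. However, even if roughly 50 µl remained after each aspiration, two 1 ml washes and resuspension in 1 ml would dilute it about 8,000-fold, to around 8 µM levulinic acid and 0.3 µM SDS. These concentrations are far below inhibitory levels, even before serial dilution and diffusion into the plate. Acid and detergent injury could also prevent some survivors from growing, but rich, nonselective brain heart infusion agar favours repair. Nine in ten survivors would have to fail to recover to add one log of apparent killing, and nothing given suggests a loss that large.

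Incomplete removal from the plastic or clumping could also lower the count. Sonication and pipetting should disperse a young, four-hour layer reasonably well, and with only one cell in a hundred alive, small clumps would seldom contain several survivors. Any loss is likely to be modest beside the hundredfold kill, and similar at both times.

She should therefore count about 10^4 CFU per treated well, or 10^4 CFU/ml of resuspension, at both 4 and 24 hours. Plating 100 µl of a tenfold dilution would give roughly 100 colonies. This is a plateau two logs below the initial attached population, with the rapid killing phase already over before sampling. Untreated wells should keep growing, to roughly 10^7 to 10^8 CFU or more, so reductions calculated against those controls will be larger and may widen with time without any further killing.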